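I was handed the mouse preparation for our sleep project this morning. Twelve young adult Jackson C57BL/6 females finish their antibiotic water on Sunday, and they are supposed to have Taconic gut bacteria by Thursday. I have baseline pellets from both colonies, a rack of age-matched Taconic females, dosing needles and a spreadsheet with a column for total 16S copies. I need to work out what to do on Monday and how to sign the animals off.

Thursday rules out gavage, since either stool or caecal contents would need about a week. After a day on plain water, each recipient gets her own Taconic cagemate, which should make her donor-like by about Tuesday.

That spreadsheet column cannot sign anything off, because numbers recover even without donors. I will sequence Tuesday's and Thursday's pellets, looking for Taconic variants replacing Jackson ones against untreated and antibiotics-only controls.

Any reverse transfer will need its own pilot. Gavage sometimes works only one way, and I have no grounds to assume that pairing cures that.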